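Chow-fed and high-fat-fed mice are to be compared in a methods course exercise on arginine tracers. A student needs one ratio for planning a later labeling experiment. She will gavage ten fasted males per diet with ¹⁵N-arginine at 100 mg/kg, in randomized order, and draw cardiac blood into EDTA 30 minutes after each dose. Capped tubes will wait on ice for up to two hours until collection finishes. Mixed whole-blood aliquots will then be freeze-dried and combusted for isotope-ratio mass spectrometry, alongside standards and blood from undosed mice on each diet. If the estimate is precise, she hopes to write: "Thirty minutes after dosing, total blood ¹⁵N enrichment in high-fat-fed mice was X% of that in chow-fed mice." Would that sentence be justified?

The sentence claims only a ratio of total blood enrichment at one time, so it needs the label to survive handling, stand clear of background and be measured comparably in both groups.

The two hours on ice look like the weakest point, because blood cells can take up arginine and arginase can convert it to ornithine and urea. That would matter for a measurement of plasma arginine. Here, however, the tubes are capped and mixed whole blood is combusted, so the ¹⁵N is counted whichever cell or molecule holds it. Freeze-drying could remove some ammonia, but the main products are nonvolatile, and ammonia should be a very small share of the label in chilled blood.

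Dilution by blood protein is the next concern. Blood contains roughly 2 mol of nitrogen per litre, and the dose is about 0.6 mmol/kg. Even 0.1 mmol/L of excess ¹⁵N would shift the isotope ratio by more than 10‰, against a typical analytical precision of a few tenths. EDTA should contribute only around one percent of the nitrogen or less. The diets may differ in natural ¹⁵N abundance, but undosed mice on each diet supply the right baselines for calculating excess, and randomization guards against order effects.

That leaves the animals themselves. High-fat-fed mice will probably be heavier and receive more tracer relative to lean mass, and they may differ in gastric emptying, clearance or blood protein concentration. Any of these could move the ratio, but they would be explanations for it and would not make it false. She is not claiming a difference in absorption or arginine flux, and the outcome of this dosing regimen is what she needs for planning.

Yes, given a precise estimate, the sentence would be justified, and she should go ahead as planned.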